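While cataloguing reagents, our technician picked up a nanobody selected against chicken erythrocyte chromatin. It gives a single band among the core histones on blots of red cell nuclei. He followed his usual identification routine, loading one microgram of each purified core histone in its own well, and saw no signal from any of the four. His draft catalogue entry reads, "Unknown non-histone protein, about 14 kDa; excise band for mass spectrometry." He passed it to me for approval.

I would not exclude histones yet. A nanobody can ignore free H2A and free H2B yet detect them where they overlap on a blot, probably because they refold together as SDS is removed. His layout kept them apart.

He should rerun the singles and extract beside H2A plus H2B, H3 plus H4, and all four together. Mixtures should be equimolar, with each histone at the same 0.5–1 µg used alone. The original gel and transfer conditions will preserve any overlap. He also needs a Ponceau check and a strip given only detection reagents.

A positive pair with negative members points to partner dependence. To confirm it, he should incubate separately blotted subunits with soluble partner or buffer, wash and probe, expecting signal only after the partner. An ELISA should then compare singles, dimers, tetramers and nucleosomes, with an irrelevant nanobody and conventional histone antibodies as controls.

With only one nanobody as precedent, nobody knows how common this is. Still, three extra lanes come cheaply, and mass spectrometry can follow if assembled complexes fail.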